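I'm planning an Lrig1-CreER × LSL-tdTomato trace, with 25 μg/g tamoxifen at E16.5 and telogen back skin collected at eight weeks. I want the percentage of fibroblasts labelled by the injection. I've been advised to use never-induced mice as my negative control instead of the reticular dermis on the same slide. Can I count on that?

Yes. Those mice measure background, so you can tell how much label your injection added, although they cannot reveal an individual red cell's ancestry. Reticular dermis fails as a control because this trace labels it, along with the dermal sheath and occasional Sca1+ cells in the fat layer.

Use about three never-induced, eight-week-old telogen mice of the same genotype. For each animal, calculate the percentage of PDGFRα+ cells that are tdTomato+ in every compartment, keeping sheath and reticular cells apart. Report the induced percentage minus the never-induced percentage for each.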